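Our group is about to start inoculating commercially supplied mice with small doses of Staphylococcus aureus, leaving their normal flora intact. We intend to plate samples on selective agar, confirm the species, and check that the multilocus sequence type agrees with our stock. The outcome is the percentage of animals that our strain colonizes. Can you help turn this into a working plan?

Add finer typing and a baseline screen. Commercial mice can arrive with S. aureus of your stock's sequence type, even ST8. If that resident excludes your strain, your proposed tests could score total failure as total success. How often this happens is unknown, so check your own animals.

1. Culture nasal and fecal samples from every shipment before dosing, and save the isolates.
2. Remove carrier cages, or house and analyze them apart. Cage sham controls from the same shipment separately and check that they stay negative.
3. After dosing, sequence the spa repeat region of recovered colonies, the stock and any residents. Fourteen random colonies per mouse give about a 95% chance of detecting a strain that makes up 20% of the population.
4. Read a different spa type as evidence of another strain. If residents share the stock's type, or baseline status is unknown, verify matches with genome comparison or a validated strain-specific marker.
5. Report the percentage of mice with confirmed inoculum, and scale each total count by the fraction of colonies that match.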